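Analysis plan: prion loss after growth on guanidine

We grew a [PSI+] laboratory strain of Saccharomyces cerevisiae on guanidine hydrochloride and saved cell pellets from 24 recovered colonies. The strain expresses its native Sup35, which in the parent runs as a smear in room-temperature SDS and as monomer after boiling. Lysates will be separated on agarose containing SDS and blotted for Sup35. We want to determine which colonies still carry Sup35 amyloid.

Each colony will be scored conventionally, from an unheated aliquot.

We considered whether every colony also needs a boiled lane. That matters for uncharacterized prion domains, whose amyloids may partly withstand boiling or enter the gel only after it. Demanding an unheated smear that collapses would miss them. Here, the parent's native Sup35 polymers already migrate without heat and dissolve with it, so the usual reading applies.

1. Clear lysates at 1,600 g for 10 minutes.
2. Incubate for 7 minutes at room temperature in sample buffer with 1% SDS.
3. Run on 1.8% agarose with 0.1% SDS, alongside unheated parent, boiled parent and a [psi-] control.
4. Transfer the gel, including the wells, and probe for Sup35.

Provided the controls behave as expected, a high-molecular-weight smear will be recorded as prion retention. Monomer alone will be recorded as no amyloid detected, consistent with curing. Blank lanes will be repeated after we check protein recovery and transfer.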